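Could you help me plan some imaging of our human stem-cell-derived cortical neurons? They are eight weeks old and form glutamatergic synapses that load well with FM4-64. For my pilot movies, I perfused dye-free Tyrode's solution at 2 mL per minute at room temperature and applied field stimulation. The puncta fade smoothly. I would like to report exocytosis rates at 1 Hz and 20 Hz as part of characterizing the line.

The most important change is to have a dye scavenger present while you stimulate. Perfusion carries off free dye, but FM4-64 can cling to fused membrane long enough to be taken back inside. Your measured rate is roughly the true rate multiplied by the fraction of dye lost per fusion, so even a smooth curve can be much too slow.

1. Load as before, then wash with Advasep-7 or Captisol. Both are β-cyclodextrins, and about 1 mM is a conventional starting point.
2. Keep that scavenger in the perfusate during the baseline and every train, since each fusion exposes fresh dye. Include glutamate receptor blockers to suppress recurrent activity.
3. Image a few minutes at rest, and discard runs fading by more than about 1.5% per minute. Applying this limit to individual puncta would preferentially remove dim ones.
4. Deliver your test train, then finish with 100 seconds at 20 Hz. Subtract what remains and normalize to baseline.
5. Obtain k by dividing each window's rate of loss by its starting fluorescence. Use about 20 seconds per window at 20 Hz and 90 seconds at 1 Hz. Fit one exponential only if k is constant, and otherwise report each window.
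6. Run FM4-64 with and without scavenger, plus FM2-10 with scavenger. FM2-10 dissociates about thirty times faster, so if it still outpaces scavenged FM4-64, clearance needs improving.
7. Measure a brief train's loss between the rests on either side. Its fractional loss per second of stimulation should roughly match the start of a long train.

Those last two checks matter because findings vary between labs, and these settings come from hippocampal cultures. Keep your pilot rates separate, as they are not directly comparable. Finally, interpret the 20 Hz rate mainly as reserve vesicle recruitment, because the readily releasable pool empties within seconds.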